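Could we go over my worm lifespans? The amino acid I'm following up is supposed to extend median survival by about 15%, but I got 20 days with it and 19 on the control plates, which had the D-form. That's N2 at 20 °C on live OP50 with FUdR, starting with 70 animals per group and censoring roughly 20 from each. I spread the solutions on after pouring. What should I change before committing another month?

Add a vehicle-only control first. D-amino acids can affect both worms and OP50, so both groups may have lived longer. With about 50 deaths each, your one-day gap is also uncertain by roughly two days, so it barely distinguishes no effect from the expected three.

Delivery is my next concern, because live OP50 can consume the supplement and spreading gives uneven doses. Mix filter-sterilized, pH-matched stock into the agar at about 55 °C. Use the published dose plus one either side, or 1, 5 and 10 mM if you have no guide. Match the original study's FUdR, starting age and food, since each can change the outcome. If you have room, repeat vehicle and the main dose on washed, paraformaldehyde-killed OP50. An effect only there suggests the bacteria were interfering.

Start 120 synchronized L4s per group over four or more coded plates, score every other day and compare by log-rank test. Nearly 30% censoring is high, so check why. A central lawn reduces wall crawling, and adding FUdR no earlier than late L4 limits vulval rupture.

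Stagger three independent cohorts a week apart, dropping the D-form if the workload is too much. If all are flat against vehicle under the published conditions, I'd stop pursuing it.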